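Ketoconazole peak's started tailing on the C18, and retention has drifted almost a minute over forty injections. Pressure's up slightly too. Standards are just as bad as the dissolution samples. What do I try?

My best bet is a fouled guard or column inlet, since pressure and tailing rose together. Retained excipients or surfactant would spoil the standards too. Remove the guard and inject a standard. If the peak recovers, fit a new guard.

Otherwise, wash with about 20 column volumes each of buffer-free 10% acetonitrile, neat acetonitrile and, more slowly, isopropanol. Step back through the same solvents and re-equilibrate. Backflush to waste if the manufacturer allows it.

Make fresh mobile phase too, because ketoconazole has a pKa near 6.5 and small pH shifts around there move it considerably. If tailing persists, try a new column, as the packing may have deteriorated, especially above pH 7.

To prevent a repeat, filter samples, check they don't precipitate in mobile phase, and wash after each sequence.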